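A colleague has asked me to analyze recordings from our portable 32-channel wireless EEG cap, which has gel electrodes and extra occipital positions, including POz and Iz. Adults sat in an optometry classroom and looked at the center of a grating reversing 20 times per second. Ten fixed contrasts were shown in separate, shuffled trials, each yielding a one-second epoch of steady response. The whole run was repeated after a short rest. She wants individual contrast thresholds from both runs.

Recordings like these arise when visual cortex follows each reversal, producing a 20 Hz voltage that is usually concentrated at Oz. It rides on background activity spread across the back of the head. Shuffling the contrasts and using a portable amplifier change neither fact.

A whole-cap reference would retain most of that background and could add jaw and movement artifacts from elsewhere. A nearby reference sacrifices some response but can discard a larger share of the noise, and that ratio determines my threshold. Here is my plan.

1. I will interpolate bad channels, since one could spoil a five-electrode reference, and check that the average-referenced map really has a compact peak near Oz.

2. I will take the mean of Oz, O1, O2, POz and Iz at every sample and remove it from each channel. This is the step that matters most. Oz turns into four-fifths of its difference from the surrounding four's mean, an approximate Laplacian.

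3. I will sort epochs by contrast, align them to the reversals, and average them before the Fourier transform.

4. I will calculate z = (20 Hz amplitude − mean noise amplitude) / SD of noise amplitudes, with noise taken from 13–18 and 22–27 Hz.

5. For each person, I will choose the one channel whose mean z is greatest over the top five contrasts. I must not average the cluster's waveforms, which now cancel exactly.

6. Working down the contrasts, I will record the last nonsignificant level that has z above 2.33 in at least three of the four levels before it.

I do not know the benefit for this cap, and it could vanish if independent electrode noise dominates. I will therefore redo everything with the whole-cap average, comparing z-scores, missing thresholds and between-run ICC(3,1), with participant bootstrap intervals. I will also tell her that stability across days and correspondence with perception need their own checks.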